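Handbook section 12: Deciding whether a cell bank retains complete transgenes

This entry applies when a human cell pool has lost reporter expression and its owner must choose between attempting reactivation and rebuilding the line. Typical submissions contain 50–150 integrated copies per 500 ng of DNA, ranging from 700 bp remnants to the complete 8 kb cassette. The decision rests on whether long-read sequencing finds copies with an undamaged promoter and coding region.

Scarce templates of very different lengths can amplify together when PCR is divided into short, purified rounds. Projections from guessed per-cycle gains overstate the loss of complete copies and encourage wasteful fractionation.

1. Pre-amplify six 500 ng aliquots for six LongAmp cycles and bead-clean. Replicates matter because only about a tenth of copies are recovered.
2. Add unique molecular identifiers and universal tails in two nested cycles, then clean again. These tags allow error correction.
3. Amplify all tagged material in **four rounds of ten cycles**, extending for ten minutes at 65°C. Between rounds, use 1.0× beads and transfer 10 of 30 µl into fresh mix. This is the essential step, probably because it renews reagents and clears primer artifacts.
4. Call consensuses from about 15 reads per identifier pair, excluding chimeras. Merge similarly sized sequences above 99.5% identity, since one original acquires several tags.
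5. Consider reactivation if intact cassettes appear. Before recommending rebuilding, check by limiting dilution, and fractionate if that reveals missed long copies. Treat intact percentages cautiously, because both approaches can undercount long templates.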